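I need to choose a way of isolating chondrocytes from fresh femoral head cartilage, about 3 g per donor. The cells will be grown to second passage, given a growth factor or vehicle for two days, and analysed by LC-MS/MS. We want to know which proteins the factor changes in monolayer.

Any isolation means long handling ahead of a sensitive measurement, and what cells do in response can pass for what they were doing beforehand. Even tissue dissociated on ice for RNA sequencing switches on stress genes that then look native.

That error requires treating the isolated cells as a record of the tissue. Were I after the proteome in the joint, digestion would inflate stress proteins such as HMOX1, and I would first fix the cartilage in 0.1% paraformaldehyde for 2 hours at 4°C.

My cells have to divide, though, and my question concerns established cultures, long after isolation. This is what live digestion is for. I'll use pronase and then overnight collagenase on unfixed cartilage, wash the cells and plate them as usual.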